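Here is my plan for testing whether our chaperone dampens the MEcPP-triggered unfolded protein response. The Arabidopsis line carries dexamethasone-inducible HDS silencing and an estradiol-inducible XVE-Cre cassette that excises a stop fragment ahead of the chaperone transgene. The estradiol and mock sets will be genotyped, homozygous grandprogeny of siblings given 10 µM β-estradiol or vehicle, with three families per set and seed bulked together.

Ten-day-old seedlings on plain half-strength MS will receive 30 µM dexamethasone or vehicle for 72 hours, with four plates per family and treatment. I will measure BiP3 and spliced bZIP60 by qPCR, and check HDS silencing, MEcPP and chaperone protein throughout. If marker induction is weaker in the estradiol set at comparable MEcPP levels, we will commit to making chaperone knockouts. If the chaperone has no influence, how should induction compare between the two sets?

The estradiol was given two generations before the seedlings you will assay. An excision that reaches the germline is inherited, whereas the hormone and the Cre protein it induced should be long gone after two rounds of growth and seed set. Direct effects of estradiol or active Cre on ER stress would matter if you were treating the assay seedlings, but yours never meet the inducer. Both sets also carry XVE-Cre and the chaperone construct at the same insertion sites, and dexamethasone is not expected to activate XVE.

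Mosaic excision in the treated plants is dealt with by genotyping their homozygous descendants. Leaky excision or read-through of the stop fragment could narrow the contrast by putting chaperone into the mock set, but your genotyping and protein measurements would reveal that.

A lingering effect of the grandparents' treatment is conceivable, though I think it unlikely. The intervening untreated generation and shared seed bulking should remove most differences in seed age and maternal provisioning. A chance mutation or Cre-induced lesion might affect one lineage, but would hardly shift three families in the same direction.

The more plausible way to get falsely weak induction is for the HDS silencing construct to lose activity in some families over those generations. You are already measuring both silencing and MEcPP, and making the comparison at similar MEcPP levels, so a weaker trigger should not be mistaken for a dampened response. Any effect of dexamethasone itself is shared by the sets, and the vehicle plates will show whether a smaller fold change merely reflects a higher baseline.

If the chaperone has no influence, I would expect BiP3 and spliced bZIP60 to be induced to about the same extent in both sets, within the variation among families. I am quite confident of that, and consistently weaker induction in the estradiol families would be a sound reason to make the knockouts. Go ahead as planned.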